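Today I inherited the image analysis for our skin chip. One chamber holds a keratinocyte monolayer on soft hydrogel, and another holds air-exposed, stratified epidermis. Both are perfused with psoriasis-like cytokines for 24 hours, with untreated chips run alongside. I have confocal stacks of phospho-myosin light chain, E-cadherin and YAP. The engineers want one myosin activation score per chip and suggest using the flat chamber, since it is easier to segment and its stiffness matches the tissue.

Using a stiffness-matched monolayer as the proxy is customary, but it could give me the wrong sign. These cytokines can increase phospho-myosin there while decreasing it in stratified epidermis over the same day. Seeing broken junctions and nuclear YAP in both chambers won't validate the shortcut, because both also accompany falling phosphorylation. I'll report two scores, dividing each chamber's background-subtracted mean by its untreated counterpart, and inspect tissue borders layer by layer. The evidence for reversal is slim, so I'll check independent chips and confirm stimulation through effluent IL-8.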